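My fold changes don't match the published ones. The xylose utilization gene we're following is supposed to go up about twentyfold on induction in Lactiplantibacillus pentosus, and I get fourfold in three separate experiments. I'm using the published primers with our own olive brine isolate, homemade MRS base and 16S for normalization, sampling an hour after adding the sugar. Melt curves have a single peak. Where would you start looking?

I'd start with catabolite repression, since leftover glucose can hold the xylose genes down. Compare your normalized uninduced and induced values with the paper's, if available, to see whether you have weak induction or a high baseline.

1. Glucose may be carrying over. Grow to an OD600 of about 0.4, wash twice in warm sugar-free base, and split into xylose, glucose and both, at 1% each. Strong induction with xylose alone would point to carryover.
2. Your control or timing may differ. A sugar-free control can be partly derepressed, shrinking the ratio compared with a glucose control. Match the paper's, and sample at 15, 30, 60, 120 and 240 minutes.
3. Your isolate may simply induce less. Run the published strain alongside it, and check that yours grows on xylose.
4. The assay may compress the difference, even with clean melt curves. Look for 90 to 110% primer efficiency and no-RT controls at least five cycles later than the samples, since genomic DNA inflates a low baseline. Dilute the cDNA about a thousandfold for 16S, and check recA and gyrB as additional references.

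Do the assay checks on your existing RNA, then cover the rest in one time course. If the published strain gives twentyfold and yours stays at fourfold, report it as a strain difference.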